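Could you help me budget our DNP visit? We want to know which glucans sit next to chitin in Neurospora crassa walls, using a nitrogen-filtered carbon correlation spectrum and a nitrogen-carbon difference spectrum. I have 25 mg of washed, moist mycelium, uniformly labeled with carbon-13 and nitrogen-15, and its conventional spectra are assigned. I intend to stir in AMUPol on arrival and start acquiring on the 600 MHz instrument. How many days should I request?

Change the preparation before booking. Stirred mycelium can give no enhancement however long you mix it, probably because the radical cannot get close to the packed wall polymers. Grinding can give roughly 30-fold. Since averaging time scales as 1/ε², losing that gain turns an hour into more than a month.

Add 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume) to about 5 mg of mycelium, and grind it in that solution for 10–15 minutes. Pack about 3 mg, well hydrated, into a 3.2 mm sapphire rotor and cool to about 100 K.

In a short test session, measure ε = I(on)/I(off) at 99–105 ppm from matched carbon cross-polarization spectra with microwaves on and off. Look for about 30, with a buildup time of 3–5 seconds. These targets rest on one species, so let your own measurement decide. If only the solvent is well enhanced, regrind.

Once the wall passes, request roughly two days, allowing several hours for the filtered spectrum and about a day for the difference spectrum. Because you want native contacts, also compare conventional spectra before and after grinding.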